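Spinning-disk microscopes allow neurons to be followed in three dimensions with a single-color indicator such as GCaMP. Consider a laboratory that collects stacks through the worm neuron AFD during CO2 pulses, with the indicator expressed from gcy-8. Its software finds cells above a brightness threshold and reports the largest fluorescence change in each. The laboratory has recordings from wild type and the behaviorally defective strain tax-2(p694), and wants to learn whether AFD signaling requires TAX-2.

Add the null allele tax-2(ot25), carrying the same indicator, and measure each phase of the response in all three genotypes. Better optics cannot make a promoter deletion equivalent to complete gene loss. AFD's late rise is exaggerated in p694 yet missing in the null, so the two support opposite conclusions about that phase. Neither silences the cell entirely.

Because gcy-8 is less active in the null, both a person picking worms and a program finding cells may reject the relevant animals. Genotype faint worms, inspect cell detection by eye, and lengthen exposures, with wild type recorded under the same conditions.

Replace the maximum, which mainly captures the removal spike, with background-subtracted (F − F0)/F0 for each phase. Compare the early dip and late rise with fluorescence just before onset, and the spike with fluorescence just before removal. Choose the windows from wild-type traces. A flat segment counts as a loss only when a normal signal would have exceeded the noise. The disagreement between these alleles remains unexplained, and rescue confined to AFD is one way to investigate it.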